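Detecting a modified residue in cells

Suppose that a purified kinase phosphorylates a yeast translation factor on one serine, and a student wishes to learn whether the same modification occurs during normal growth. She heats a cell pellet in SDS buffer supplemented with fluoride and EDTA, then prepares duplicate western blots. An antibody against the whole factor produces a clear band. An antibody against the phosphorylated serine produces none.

The essential next step is to extract the same culture in two ways, once in hot SDS and once with glass beads and no heating. Hot extraction can silence a phospho-specific blot without visibly affecting the total protein, and inhibitors need not prevent this. Concentrating the factor from such an extract may merely produce another blank.

Two matched pellets are collected cold and frozen in liquid nitrogen. One receives the original treatment. The other is beaten with 0.5 mm beads for three one-minute periods, with cooling, in inhibitor-supplemented Triton buffer or 8 M urea. It is mixed with loading buffer and left unheated. About 50 µg of each is run on one gel, and each phospho signal is divided by its total signal.

A band unique to the bead extract shows that preparation determined the result, provided that it depends on the serine and shifts when the factor is tagged. Heat itself is not thereby proven responsible, since the procedures differ in several respects. Documentation of the effect is sparse, and each site needs its own comparison.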